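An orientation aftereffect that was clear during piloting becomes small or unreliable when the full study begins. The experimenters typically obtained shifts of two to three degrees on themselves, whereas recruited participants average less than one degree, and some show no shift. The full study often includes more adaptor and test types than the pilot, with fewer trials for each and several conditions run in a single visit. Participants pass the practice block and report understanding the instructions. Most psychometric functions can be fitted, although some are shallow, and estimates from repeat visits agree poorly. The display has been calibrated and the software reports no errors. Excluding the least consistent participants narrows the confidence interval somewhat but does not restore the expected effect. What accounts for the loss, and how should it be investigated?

The best bet is that the full design weakens adaptation through carryover between conditions and less exposure to each adaptor, while fewer trials make the estimates noisier. Noise alone would scatter the shifts without generally lowering their mean, which fits the failure of exclusions to help.

The causes worth checking, likeliest first, are these:

1. Adaptation is diluted or carries over. Opposite adaptors can cancel, and later baselines can be contaminated. Use one adaptor per visit, measure the baseline first, and adapt for about 60 seconds with 5 second top-ups.
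2. The average includes weaker conditions. Mismatched adaptor and test types usually give smaller shifts, so compare only the pairing used in the pilot. With faint or illusory contours, differing backgrounds may also weaken the shift, so if a weak pairing mixes texture and plain gray, try it with the backgrounds matched.
3. Recruits fixate less well or see the test differently. Practice rarely checks attention during adaptation. Add a simple fixation task, keep the test to about 100 ms, and present it within about half a second of the adaptor.
4. The fits are poorly constrained. Train with feedback on unadapted trials, then collect 120 to 150 trials per function, spanning both tails and allowing for lapses.
5. The pilot overestimated the effect. The experimenters knew what to expect and may have tuned the stimuli to themselves.

Start with the existing data, looking at the original pairing in each visit's first block and then by preceding adaptor. A healthy early effect that later shrinks suggests carryover or fatigue. Check also that clockwise and counterclockwise shifts are sign-aligned before averaging, since that mistake produces no software error.

Next, run the experimenters on the full protocol and about six recruits on the exact pilot protocol, twice. If the experimenters lose the effect and the recruits gain it, the design is responsible. If each group keeps its previous result, concentrate on training, fixation and expectation.

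Should well-trained recruits still give about one degree under the pilot protocol, accept that as the realistic effect, cut conditions and power the study for it, with exclusion rules fixed beforehand.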